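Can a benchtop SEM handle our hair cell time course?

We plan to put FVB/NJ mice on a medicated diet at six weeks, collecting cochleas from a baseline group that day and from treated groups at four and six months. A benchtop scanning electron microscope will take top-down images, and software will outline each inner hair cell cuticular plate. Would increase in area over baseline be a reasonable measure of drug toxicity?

Best answer: Add untreated mice at both later ages. In one FVB/NJ colony, wild-type plates become enlarged and knobbed by four months, so growth over baseline could wrongly implicate your drug. Whether this is aging or a strain or housing pathology is unsettled. At that age, area in flat SEM images cannot separate it from the swelling caused by diap3 overexpression, and automated outlines measure that same area.

Score plates and stereocilia bundles separately, with group identities hidden. If your software flags many untreated plates, claim toxicity only with evidence besides size, such as excess bundle fusion.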